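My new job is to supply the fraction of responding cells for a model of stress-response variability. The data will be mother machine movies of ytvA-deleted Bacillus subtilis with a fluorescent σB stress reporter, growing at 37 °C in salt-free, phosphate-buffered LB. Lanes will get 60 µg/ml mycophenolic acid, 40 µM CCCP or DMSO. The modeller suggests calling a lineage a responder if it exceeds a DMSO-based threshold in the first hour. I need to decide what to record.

I should classify the mycophenolic acid lineages on their plateau and keep the early window for CCCP. In these cells and this device, mycophenolic acid brings the average signal to half-maximum only after about three hours, and it stays up. CCCP gets there within half an hour and falls away. A first-hour cutoff would count slow responders as nonresponders, and the model would treat a delay as variability.

I will start with a pilot, using dye to establish when the drugs arrive. After 10–12 hours of unstressed growth, I will image every 10 minutes for at least 10 hours, and longer if the average keeps rising. Dying and crowded lineages must go, since their false peaks would count as responses.

Slower growth could also push cells over the threshold, so I will track elongation and an always-on reporter. If growth slows or that reporter rises, I will correct for dilution and test ΔrsbP cells, which lack energy-stress signalling to σB.

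The modeller will get fractions from CCCP's peak and mycophenolic acid's measured plateau, each thresholded against DMSO over the same frames.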